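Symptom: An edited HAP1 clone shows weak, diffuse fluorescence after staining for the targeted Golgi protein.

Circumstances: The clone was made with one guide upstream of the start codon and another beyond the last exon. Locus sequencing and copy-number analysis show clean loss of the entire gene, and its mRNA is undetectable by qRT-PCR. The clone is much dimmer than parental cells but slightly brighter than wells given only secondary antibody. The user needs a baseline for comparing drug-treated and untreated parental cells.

Assessment: The usual approach is to subtract the knockout's signal, which goes wrong if the knockout still makes some protein. That can happen after a small edit at or just after the start codon, where the transcript survives and translation may begin farther downstream. This clone has neither the gene nor its mRNA, so that flaw does not apply and the usual subtraction is correct.

Likely cause: The primary antibody binds weakly to other cellular material. Secondary-only wells cannot show this binding, which explains why they are darker and makes the clone the better blank.

Action: Fix and stain the clone alongside the parental cells, including treated and untreated wells of each. Acquire every image at the same unsaturated settings. For each condition, subtract the clone's mean intensity from the parental mean. Divide the corrected treated value by the corrected untreated value to get the fold change, and repeat with independent cultures. Record the weak fluorescence as background. There is no need to make another knockout line.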